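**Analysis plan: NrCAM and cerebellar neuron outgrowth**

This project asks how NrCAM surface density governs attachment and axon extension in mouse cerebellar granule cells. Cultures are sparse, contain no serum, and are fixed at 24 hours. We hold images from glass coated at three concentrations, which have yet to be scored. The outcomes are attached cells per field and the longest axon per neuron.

**Existing images.** These will be exploratory. Glass can support both outcomes under these conditions, apparently through shed proteins, so similar scores will not establish inactivity. Because laboratories disagree about this effect, we will measure it on bare glass.

**Primary data.** Inference will rest on hexagonal gold nanodot arrays with a polyethylene glycol (PEG) background. NrCAM ectodomain will be oriented by binding its membrane-proximal His tag to nickel-loaded thiol-nitrilotriacetic acid on the dots.

**Dose.** Spacing d, in nanometers, will be measured by electron microscopy and converted as 1.155 × 10⁶/d², assuming one protein per dot. Five spacings from 30 to 140 nm will cover approximately 1,300 to 60 molecules/µm².

**Batch acceptance.** Above all, PEG-only surfaces must remain essentially free of cells. Immunostaining, cells and axons must respect the pattern boundary, and laminin must support growth.

**Analysis.** Each outcome will be examined separately, allowing for thresholds. Abrupt changes will prompt intermediate spacings. Differences from coated glass will not be attributed solely to passivation, since orientation and uniformity also change.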